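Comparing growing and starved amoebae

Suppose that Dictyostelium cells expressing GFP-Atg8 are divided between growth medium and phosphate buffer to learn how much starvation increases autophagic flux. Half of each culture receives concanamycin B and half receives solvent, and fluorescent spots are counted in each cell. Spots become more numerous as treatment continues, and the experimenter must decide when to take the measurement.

Wild-type counts cannot settle this, because the drug may also produce spots unrelated to autophagy. Include an atg1 knockout carrying the same reporter, and sample both strains in both media at 30, 60, 90 and 120 minutes. Subtract mean solvent counts from mean drug counts. A reproducible wild-type increase, with lysosomes demonstrably impaired, marks the shortest usable exposure. The onset of any drug response in the knockout marks the longest. Select one time between them for both media, even if inhibition remains partial, and confirm that the knockout's response is negligible at that exact time.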